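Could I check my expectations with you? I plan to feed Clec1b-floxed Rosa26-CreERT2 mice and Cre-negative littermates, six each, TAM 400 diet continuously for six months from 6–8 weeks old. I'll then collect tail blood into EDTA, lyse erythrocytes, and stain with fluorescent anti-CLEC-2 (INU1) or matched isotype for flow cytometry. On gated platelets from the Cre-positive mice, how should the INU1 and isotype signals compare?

They should be essentially the same. I'd expect the INU1 histogram from Cre-positive platelets to lie on top of the isotype histogram, while platelets from the Cre-negative littermates show a clear positive shift.

Thinking through why, Rosa26 drives CreERT2 broadly, including in blood stem cells and megakaryocytes. Tamoxifen lets the recombinase enter the nucleus and excise the floxed sequence. Platelets get their CLEC-2 from the megakaryocytes that make them, so once both alleles are gone in the marrow, new platelets lack the protein.

The thing I'd pause over is whether dosing through food deletes the gene completely. Mice often eat tamoxifen chow poorly at first, and a short course can leave unrecombined progenitors that go on supplying positive platelets. For that to matter here, though, an appreciable share of the stem cells would have to escape for six months of continuous exposure. At 400 mg per kilogram of diet and roughly 3 grams of food a day, each mouse takes in around a milligram daily. Excision is permanent and inherited by daughter cells, so deletion accumulates, and the descendants of any escaping cell are themselves exposed as they mature. A slow first week or two makes little difference on that timescale.

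Could protein made before deletion linger? Mouse platelets circulate for only about four or five days, so the pool will have been replaced dozens of times by the time you bleed them.

So you should see a single negative platelet population in the Cre-positive mice, with isotype-subtracted INU1 fluorescence close to zero. The littermates, fed the same diet, will confirm that the stain worked, and the Cre-positive platelets should serve well as your CLEC-2-negative control.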